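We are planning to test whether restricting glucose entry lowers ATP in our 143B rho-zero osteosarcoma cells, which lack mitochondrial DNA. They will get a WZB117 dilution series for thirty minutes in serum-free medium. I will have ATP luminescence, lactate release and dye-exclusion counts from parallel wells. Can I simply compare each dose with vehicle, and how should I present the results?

Yes, the ordinary comparison suits these cells. The drug becomes hard to interpret when cells also make ATP by respiration. In activated human CD4+ T cells given a short, serum-free exposure, it suppresses oxygen consumption at only 1 µM, although glycolysis is not fully blocked until 100 µM. That picture varies between labs, so anyone using respiring cells should titrate against both pathways in their own system.

Your line lacks mitochondrial DNA, however, and cannot assemble a working respiratory chain. Whatever makes respiration fall in T cells, your cells have no oxidative phosphorylation to lose. An oxygen titration would not change your interpretation.

Keep the solvent concentration equal across wells and harvest them all at thirty minutes. Subtract cell-free blanks, normalize ATP and lactate to live cell counts, and express both as percentages of vehicle. Plot them together against dose, with viability underneath, so readers can see whether ATP declines alongside glycolytic output in intact cells. As with any inhibitor, this does not exclude every other target. Go ahead with the dilution series as designed.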